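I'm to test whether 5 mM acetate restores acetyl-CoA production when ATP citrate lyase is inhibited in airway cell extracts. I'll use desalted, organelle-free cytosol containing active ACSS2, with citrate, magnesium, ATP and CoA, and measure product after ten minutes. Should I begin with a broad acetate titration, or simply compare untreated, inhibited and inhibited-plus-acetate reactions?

Leftover metabolites needn't trouble me, since the extract is desalted. I do pause over add-backs, which can suppress the very thing being rescued. In living airway cultures this much acetate can block differentiation, perhaps by slowing fatty acid oxidation. Findings differ among labs, so anyone using whole cells should check acetate alone.

For that to hide a rescue, though, the readout must depend on oxidation or differentiation. My tubes have no mitochondria and no cells, and ACSS2 turns acetate directly into the product I measure. I'll run the three reactions at the planned dose and compare their acetyl-CoA.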